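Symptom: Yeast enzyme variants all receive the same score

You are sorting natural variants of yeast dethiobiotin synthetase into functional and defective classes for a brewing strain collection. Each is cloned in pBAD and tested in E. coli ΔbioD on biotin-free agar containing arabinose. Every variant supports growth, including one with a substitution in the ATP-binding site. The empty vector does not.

Most people would first measure colony sizes on the same plates. However, cells need so little biotin that an overproduced, barely active enzyme may give full growth. Replate on biotin-free glycerol medium with 0.1 U/mL avidin and no arabinose. Score there if the reference allele grows well and the vector fails, adding only the minimum inducer if the reference needs it. Variants that require more induction are probably impaired. Evidence for such rescue is limited and comes from esterases, so confirm your calls with dilutions of purified enzyme.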